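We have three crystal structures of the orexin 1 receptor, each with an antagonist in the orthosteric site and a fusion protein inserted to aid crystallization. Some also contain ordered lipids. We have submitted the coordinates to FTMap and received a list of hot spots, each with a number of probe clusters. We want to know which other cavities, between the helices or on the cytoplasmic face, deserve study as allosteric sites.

Start with how a count arises. FTMap keeps a few favorable clusters for each probe type and reports where they overlap, so a pocket's count is its share of a limited supply. In a GPCR, orthosteric and lipid sites take part of that supply, and the remainder may be split among neighboring hot spots. This probably helps explain why potent modulators can bind where the main hot spot holds only 7 to 13 clusters. Demand the 16 that signal druggability in soluble proteins, and you should expect to lose over a third of real interior sites.

If a count is a share, the useful comparison is with other pockets in the same structure. The procedure follows from that.

1. Irrelevant surfaces waste probes, so isolate the seven-helix domain and rebuild missing side chains.
2. Run FTMap again, and add FTSite, which groups neighboring hot spots and ranks by probe-protein contacts.
3. **Keep any pocket containing FTMap hot spot 0, 1 or 2, or matching a top-three FTSite site, whatever its count.**
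4. Shares can split, so before rejecting a pocket, sum hot spots in that cavity with centers within about 5 Å. Keep it if it then ranks in the top three. This step has only anecdotal support.
5. Shares shift with conformation, so accept a pass in any available structure. Counts can order the survivors, but no lower cutoff is validated.
6. Overlay the antagonists and lipids to flag their sites, which often lead the ranking.

Test the procedure on related receptors with known modulators, looking for a hot spot within 5 Å of the removed ligand, and widen the rank limit if sites are missed. Survivors are only candidates, with an unknown false-positive rate. Recovery may be poorer without a bound modulator, and neither program can exclude binding on the membrane-facing surface.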